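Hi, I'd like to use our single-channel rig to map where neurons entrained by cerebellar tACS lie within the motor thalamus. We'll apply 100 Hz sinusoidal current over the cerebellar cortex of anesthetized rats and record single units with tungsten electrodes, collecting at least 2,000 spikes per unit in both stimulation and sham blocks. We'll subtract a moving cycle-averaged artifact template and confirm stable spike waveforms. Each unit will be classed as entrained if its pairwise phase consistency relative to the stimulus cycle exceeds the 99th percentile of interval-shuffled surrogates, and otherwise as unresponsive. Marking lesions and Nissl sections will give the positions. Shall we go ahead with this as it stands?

Let's begin at the electrode. The artifact could hide or mimic spikes at particular phases, but subtraction plus stable waveforms makes that unlikely, provided the amplifier stays in range. Could the template swallow real, locked spikes? A unit firing at 10 Hz contributes one spike per ten cycles, and timing jitter smears its average further, so we'd lose little amplitude. Serious erosion should show in our waveform check.

Next, the spike times become phases. Pairwise phase consistency isn't biased by spike count, and 2,000 spikes should detect a vector strength of around 0.05 in an irregularly firing cell. Shuffling intervals allows for much of the burstiness under anesthesia. Strong locking leaves intervals near multiples of 10 ms, but their timing errors accumulate after shuffling, so the real train should still beat its surrogates. About one null unit in a hundred will pass, which is tolerable. Lesions and Nissl sections are adequate for placing units at the scale of nuclei.

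Then we reduce each train to one label, and here we do lose something. Our signal travels through Purkinje cells and the cerebellar nuclei before reaching the thalamus. Those synapses can smooth away a 10 ms rhythm while passing on a sustained change in drive. A thalamic cell could halve or double its firing rate with a flat phase histogram, and we'd call it unresponsive. A cell firing at two opposite phases could get the same label, because the peaks cancel in our statistic despite tight locking. The sham data never enter the rule, so they can't rescue either case. We could end up drawing an apparently unaffected territory where stimulation is working strongly.

The recordings can go ahead, but the classification risks a misleading map and should change. We'll test the second harmonic as well as the fundamental, using a joint surrogate threshold, and separately compare each unit's firing rate with sham. Then we can map units as entrained, rate-modulated only, or showing no detected response.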